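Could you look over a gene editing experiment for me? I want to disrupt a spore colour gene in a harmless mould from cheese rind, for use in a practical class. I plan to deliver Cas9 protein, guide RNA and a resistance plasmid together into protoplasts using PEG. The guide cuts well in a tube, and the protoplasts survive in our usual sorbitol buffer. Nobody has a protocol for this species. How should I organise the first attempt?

Establish delivery with the plasmid alone before spending any Cas9. Your selection relies on ordinary PEG transformation, where the buffer sugar can make the difference between plenty of colonies and none. Survival in sorbitol cannot settle this, and even the sugar that supports regeneration best may be nearly useless.

Prepare three Tris-calcium buffers, containing mannitol, sorbitol or sucrose at 200 g/L. In each, make PEG4000 at 20%, 40% and 60%. Divide one protoplast batch among the nine combinations in triplicate, suspending the cells in the matching buffer. Give every tube equal DNA and use one selective medium. Please run the whole grid, since the wrong PEG strength can conceal the right sugar.

Don't drop mannitol because it is close to saturation. Dissolve it with heat and look out for crystals. Paired with 40% PEG, it can give Ilyonectria tens of times the yield of the others. That knowledge is narrow, however, and your mould may well prefer sorbitol or sucrose.

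Take the combination with the most transformants, verify some by PCR, and then add Cas9 and guide.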